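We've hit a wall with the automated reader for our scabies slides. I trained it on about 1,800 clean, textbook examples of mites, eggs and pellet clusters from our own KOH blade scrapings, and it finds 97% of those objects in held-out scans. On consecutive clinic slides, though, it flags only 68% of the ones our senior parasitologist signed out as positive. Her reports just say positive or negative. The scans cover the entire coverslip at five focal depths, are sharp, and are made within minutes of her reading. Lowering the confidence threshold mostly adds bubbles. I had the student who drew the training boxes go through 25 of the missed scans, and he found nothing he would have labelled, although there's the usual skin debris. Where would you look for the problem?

I would look first for mite and eggshell fragments, which your parasitologist may accept as positive but you never labelled. Blades cut mites apart and hatching leaves broken shells, so a positive scraping often has no intact mite or egg. She may also be counting mites half buried in keratin. Your student would pass over these as debris because he uses the same definition as the model. The 97% only shows that it finds more textbook examples, and missing categories would explain why a lower threshold doesn't help.

The quickest test is to give her those 25 scans, mixed with some negatives and without reports or clinical details, and ask her to mark and name whatever makes each one positive. That should take an afternoon or so.

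If she marks things he passed over, rewrite the labelling guide with her and annotate consecutive clinic slides, including partial and obscured objects. Add one class for mite fragments (mouthparts, detached legs, or body pieces that may show only a bristle or a few spines) and one for eggshell fragments (V-shaped split shells, boat-shaped halves, slivers or irregular scraps). Slivers and scraps resemble artefacts, so get a second reading on those, and count pellets only in piles. Add bubbles and confirmed debris as hard negatives. Recheck the original training scans too, because any unboxed fragments there have been teaching the model that such things are background. A few hundred examples of each common missing type is a reasonable start.

If she finds nothing on the scans, have her compare glass and scan side by side on the next few misses, as old KOH mounts won't keep. Evidence visible only on the glass would suggest that five planes are skipping material in thick clumps, or that resolution or contrast is insufficient, even though the images look sharp. Try closer focal spacing and thinner preparations. If the glass is also unconvincing, ask whether her report draws on a second slide, dermoscopy or the history, and get an independent reader to settle the reference result.

After retraining, measure sensitivity and specificity per slide on fresh consecutive patients, with and without the fragment classes, and check how both change when you exclude calls resting only on slivers or scraps. Until then, keep a person reading every slide the model calls negative, and ask her to record which of the five classes each positive contains, which will build your next training set.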